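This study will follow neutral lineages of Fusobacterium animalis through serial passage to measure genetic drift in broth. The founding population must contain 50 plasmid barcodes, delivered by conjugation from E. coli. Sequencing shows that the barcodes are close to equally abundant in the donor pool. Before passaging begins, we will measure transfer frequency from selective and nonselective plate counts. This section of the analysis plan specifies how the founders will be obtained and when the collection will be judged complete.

The target is k × ln(20k) independent transconjugants, about 350 for 50 barcodes, giving a 95% chance of including them all. Because untreated transfer runs at only 10^-8 to 10^-7 per recipient, we will budget 3.5 to 35 billion recipients, with a reserve for siblings and pool imbalance. A single small mating would omit many barcodes, which could later be mistaken for losses through drift.

Recipients will spend 15 minutes in 12% (vol/vol) ethanol and be washed before any contact with the donor. We anticipate an efficiency gain of around fourfold. The familiar 42°C shock will not be our default, because useful stresses differ among bacteria and this one has no proven advantage in F. animalis.

The ethanol response may not generalize beyond a single strain. We will therefore verify it first with paired treated and untreated portions of several independent cultures, taking viable counts on both sides of the exposure. We will retain the treatment only if total yield improves as well as frequency, and reduce the dose if killing is heavy. Passaging will start once genotyping has identified every barcode.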